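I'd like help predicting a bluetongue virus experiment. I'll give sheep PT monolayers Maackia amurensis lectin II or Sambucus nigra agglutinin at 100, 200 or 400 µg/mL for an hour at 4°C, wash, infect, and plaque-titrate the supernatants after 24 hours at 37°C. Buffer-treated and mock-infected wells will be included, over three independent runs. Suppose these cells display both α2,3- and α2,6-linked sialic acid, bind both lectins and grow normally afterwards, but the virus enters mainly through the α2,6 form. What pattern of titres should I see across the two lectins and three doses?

The prediction rests on linkage preference: Sambucus nigra agglutinin (SNA) masks α2,6-linked sialic acid, while Maackia amurensis lectin II (MAL II) favours the α2,3 form. A misleading result would require titres to fall for another reason, or a real entry block to disappear before harvest.

Lectin toxicity could lower yield by removing productive cells, and buffer-treated wells would not reveal it. However, even a twofold drop would require losing roughly half the productive capacity. Exposure is brief and cold, excess lectin is washed away, and the cells grow normally afterwards, so this explanation does not hold up.

A less visible problem is that bound lectin is bulky and cross-links glycoproteins, some of which carry both linkages. MAL II could therefore obstruct neighbouring α2,6 sites. To erase the distinction, it would have to cover those sites about as well as SNA does by binding them directly. Some interference at 400 µg/mL is plausible, but equal inhibition across the range is unlikely.

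The remaining blind spot lies between entry and harvest. On warming, lectin is internalised and free receptors reappear, so progeny virus can enter previously protected cells. Erasing the effect would require the treated cultures to catch up with controls that had already reached a plateau. Twenty-four hours allows only limited secondary spread, so the gap may narrow but should persist, provided the inoculum is not saturating and is washed off after adsorption.

The expected pattern is a dose-dependent fall with SNA, with titres below buffer at 100 µg/mL, lower at 200 and lowest at 400, possibly levelling off as sites saturate. A reduction of severalfold to around tenfold at the top dose is a rough guide, since masking will be incomplete. MAL II titres should stay near the buffer value or fall modestly at higher doses, remaining above those for SNA at matched concentrations. Mock-infected wells should yield no plaques.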